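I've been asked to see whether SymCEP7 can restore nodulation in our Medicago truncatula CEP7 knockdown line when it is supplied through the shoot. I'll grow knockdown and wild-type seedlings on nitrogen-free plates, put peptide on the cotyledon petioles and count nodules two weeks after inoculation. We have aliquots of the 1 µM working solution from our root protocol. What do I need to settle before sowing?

The concentration matters most, and I can't use those aliquots as they are. Although 1 µM raises nodule number when given to roots, it lowers it when given to petioles. I could end up calling the rescue a failure after applying an inhibitory treatment. A tenfold dilution won't do, since 100 nM has no detectable effect on shoots. The promoting range there is 10 pM to 10 nM.

I'll therefore add 100 µl of the working solution to 9.9 ml of sterile water and filter sterilize it, giving 10 nM. Each four-day-old seedling gets 10 µl on the petioles, with the shoot clear of the agar. No pretreatment is needed, but the first droplet should be on by the time I inoculate. I'll top it up to 10 µl daily for five days.

If I include a root treatment, that one stays at 1 µM and starts about 48 hours earlier, a lead time with only slight evidence behind it.

Both genotypes get water controls. At day 14, I'll judge rescue by how far 10 nM moves the knockdown toward the water-treated wild type.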